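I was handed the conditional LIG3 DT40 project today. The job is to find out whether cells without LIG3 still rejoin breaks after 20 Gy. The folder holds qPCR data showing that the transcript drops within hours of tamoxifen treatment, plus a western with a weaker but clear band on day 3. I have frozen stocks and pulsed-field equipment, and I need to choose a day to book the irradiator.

I am tempted to wait for a blank lane, but apoptosis starts around day 4, and ligation should already have collapsed by days 2 to 3.

I'll therefore test daily whole-cell extracts on cut, sticky-ended plasmid, reading the fraction joined against diluted uninduced extract. I needn't immunoprecipitate, because LIG3 dominates this reaction even though living cells also repair with LIG1 and LIG4. Once joining bottoms out, I'll irradiate, band or no band. I'll pencil in day 3, but other groups' experience is mixed, so my own activity and apoptosis curves will decide.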